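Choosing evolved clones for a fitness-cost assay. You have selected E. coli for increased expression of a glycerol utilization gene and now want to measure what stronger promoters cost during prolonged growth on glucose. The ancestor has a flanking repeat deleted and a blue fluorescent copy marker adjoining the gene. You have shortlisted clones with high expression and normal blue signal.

Check gene dosage before competing them. Repeat-independent amplifications can leave out the unselected marker, so normal blue signal does not establish single copy. You could end up measuring the cost of a collapsing array.

Extract DNA from glycerol-grown clones and compare the selected gene with a distant single-copy locus by qPCR. Provided efficiencies approach 100%, copies equal 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct less the ancestor's. Keep clones within the range of ancestral replicates, sequence their promoters, and measure costs after rebuilding those mutations in the ancestor.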